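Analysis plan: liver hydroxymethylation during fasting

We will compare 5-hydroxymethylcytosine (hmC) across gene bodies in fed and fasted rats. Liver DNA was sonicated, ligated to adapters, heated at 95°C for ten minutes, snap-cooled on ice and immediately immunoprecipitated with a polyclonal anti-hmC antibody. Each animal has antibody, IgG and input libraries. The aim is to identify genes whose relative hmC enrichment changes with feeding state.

The usual analysis treats antibody enrichment as a relative measure of hmC, which can mislead when the captured DNA is double-stranded. There, an antibody may recognize hmC opposite 5-methylcytosine or another hmC yet largely miss it opposite unmodified C, although evidence for this is confined to one polyclonal and short probes. Our fragments were heat-denatured and snap-cooled before meeting the antibody. They have no partner strand to influence recognition, so we will use the standard analysis without extra duplex testing or correction.

1. We will align reads, remove duplicates and count fragments per gene body.
2. We will normalize for library size and calculate log2(antibody/input) for each animal, excluding genes with inadequate input coverage.
3. We will set aside regions whose recovery is comparable with IgG in both groups.
4. We will compare fed and fasted groups with animals as replicates, controlling the false discovery rate at 5%.

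Results will be reported as changes in regional hmC enrichment. We will make no claims about which cytosine originally faced each hmC, because denaturation discards that information.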